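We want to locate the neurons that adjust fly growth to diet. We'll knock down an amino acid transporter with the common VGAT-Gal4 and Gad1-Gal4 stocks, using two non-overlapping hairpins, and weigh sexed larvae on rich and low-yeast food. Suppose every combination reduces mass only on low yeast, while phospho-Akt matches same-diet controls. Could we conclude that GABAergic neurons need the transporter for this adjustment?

Off-target RNAi is the usual objection, and agreement between your independent hairpins would largely answer it.

I'd look harder at the step from "cells carrying this marker" to "cells of this type". Unrelated populations often share a marker, and their behaviour gets recorded under the expected name. Immunologists meet this with CD115, used to identify macrophages in the mouse abdominal cavity. Apparent dendritic cells carry it as well, and it takes another stain to tell them apart.

Your two stocks reach different sets of larval neurons, and GABA is detectable in only part of each. VGAT-Gal4, unlike Gad1-Gal4, also drives in the insulin-producing cells (IPCs), which control growth. Whether your transporter acts there is unknown, but an IPC effect in one cross and a separate effect in the other would look like replication.

You could therefore claim a requirement in each driver's cells, but not yet in GABAergic neurons. Test IPCs directly with Ilp2-Gal4 on both diets. They seem able to alter size without insulin-like peptides, so unchanged phospho-Akt won't exclude them. Then run the VGAT-Gal4 knockdown with and without Ilp2-LexA plus LexAop-Gal80, using matched controls and confirming that IPCs lose reporter expression. Rescue would implicate them. Even without rescue, reserve "GABAergic" until an intersectional experiment, checked by GABA staining, places the effect in that subset.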